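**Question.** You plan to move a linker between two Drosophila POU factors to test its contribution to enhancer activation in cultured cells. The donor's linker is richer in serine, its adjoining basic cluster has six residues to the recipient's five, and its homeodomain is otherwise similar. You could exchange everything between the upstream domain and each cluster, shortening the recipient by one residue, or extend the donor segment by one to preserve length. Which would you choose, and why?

**Model answer.** The designs differ at the border between the part under test and another functional part. A modification that reaches two properties at once yields a defect that cannot be assigned to either, though it is usually assigned to the intended one. For example, a mutation used to inactivate the yeast lipid pump Drs2p also makes the protein scarce, for unproven reasons, so that the control differs in more than activity.

Here, preserving length means borrowing the first residue of the donor's cluster and adding a charge beside a DNA-binding element. Any resulting fall in activation would exaggerate the linker's role. In mouse Oct4, a borrowed arginine appears to make the difference between reduced reprogramming and none. Whether the fly protein is as sensitive needs testing.

I would choose the first design. Motifs of unequal length should be aligned as units, with an internal gap in the shorter, and the cuts made outside them even though the protein shrinks. I would verify that the finished cluster has the recipient's sequence, length and charge. As a check, I would assay the longer version, and one with a neutral residue at that position to distinguish charge from spacing, beside wild type at matched expression. Only the defect common to all the variants should be attributed to the linker.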